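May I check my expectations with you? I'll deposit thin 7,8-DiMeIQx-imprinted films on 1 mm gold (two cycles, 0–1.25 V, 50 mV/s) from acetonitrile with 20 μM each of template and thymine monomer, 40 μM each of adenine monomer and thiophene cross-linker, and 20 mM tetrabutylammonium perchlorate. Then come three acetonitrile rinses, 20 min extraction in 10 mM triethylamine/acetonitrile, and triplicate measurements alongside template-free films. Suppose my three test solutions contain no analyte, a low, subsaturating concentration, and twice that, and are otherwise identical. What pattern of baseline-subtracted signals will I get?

You should get essentially zero for the blank, a definite response at the low concentration, and roughly twice that response at double the concentration. The template-free films should respond less, through nonspecific binding alone.

Well below saturation, the number of occupied cavities is approximately proportional to the analyte concentration, and since your solutions are otherwise identical, subtracting the baseline leaves just that contribution. Whether the change is upward or downward depends on your readout, but its magnitude should scale the same way.

Is twenty minutes long enough to clear the template? Two cycles from such dilute monomers should give a very thin film, probably tens of nanometres at most as a rough estimate. Even with sluggish diffusion, say 10⁻¹² cm²/s, a small molecule crosses that in seconds to about a minute, and the triethylamine disrupts the hydrogen bonds holding it to the nucleobases. That leaves plenty of time to empty the accessible cavities. Any template still deeply trapped would just reduce the number of available sites by the same fraction for all three solutions, trimming the slope without changing the pattern. I'd keep the extraction as it is.

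So expect about 0 : 1 : 2 within the scatter of your triplicates, with the top value a little under double if it begins to approach the bend in the binding curve.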